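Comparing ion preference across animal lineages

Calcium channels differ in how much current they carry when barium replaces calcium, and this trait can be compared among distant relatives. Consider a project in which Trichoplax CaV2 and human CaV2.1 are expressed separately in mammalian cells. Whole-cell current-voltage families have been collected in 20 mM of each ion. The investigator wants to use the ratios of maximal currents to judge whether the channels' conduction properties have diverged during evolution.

An amplitude ratio supports such an inference only if both amplitudes are independent of recording history. In Trichoplax CaV2, the Ba2+ amplitude is not. It diminishes over consecutive depolarizations, and rests as long as 60 s at -100 mV do not prevent this. Conventional families therefore yield a distorted curve and an unstable ratio, which can be nearly threefold too high and suggest a large evolutionary difference.

The measurements must be repeated with a conditioning pulse of 50 ms at -200 mV directly before every test pulse. This halts the decay, and a ratio of roughly one and a half, similar to the human channel's, is then to be expected.

Begin in Ca2+ with a cell passing approximately 100 pA, which limits voltage error after the change to Ba2+. In each sweep, acquire a short baseline at -100 mV, deliver the conditioning pulse, and proceed at once to a test potential between about -50 and +80 mV. The test must outlast the rise to peak, and 200 ms is a suitable starting length. Allow 30 s at -100 mV afterward. Recovery from prolonged inactivation takes tens of seconds, so briefer intervals require evidence that responses remain constant. Repeat the family in Ba2+ and calculate the ratio from each curve's own maximum, since the two occur at different voltages.

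Human CaV2.1 does not need conditioning, but it should receive the same waveform so that protocol and species are not confounded.

Before interpreting the ratios, apply repeated +10 mV pulses in both solutions, with and without conditioning, while monitoring leak for seal damage. Conditioning should make Ba2+ amplitude independent of pulse number without changing Ca2+ amplitude. This control matters because the effect is unexplained and the settings have not been shown to be optimal. Loss that affects both ions or outlasts conditioning probably reflects a separate process.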